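I first took it that a network layer which best matches an auditory brain region in two groups of listeners must be the right layer. But the winner changes with the scoring metric, because one metric reweights the network's features and another doesn't.

My reading on lifespan runs similarly. A treatment's apparent slowing of aging can be highly significant in one mouse cohort and absent in another, probably through compensating curve parameters and differences in husbandry. Both fields can mistake stability under fixed conditions for certainty.

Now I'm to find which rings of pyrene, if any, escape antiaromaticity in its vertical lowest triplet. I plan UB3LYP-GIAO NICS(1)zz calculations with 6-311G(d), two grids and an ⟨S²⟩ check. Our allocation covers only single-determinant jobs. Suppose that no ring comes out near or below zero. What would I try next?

A third grid would be like more listeners, with the functional, my scoring metric, still unchallenged. I could report antiaromaticity everywhere and miss a neutral ring.

In small acenes, UB3LYP overshoots full π-space CASSCF by about 10–30 ppm for T1, despite negligible spin contamination and for no known reason. Pyrene is larger and no acene, so I can only suspect this, and mustn't subtract a correction. CASSCF-GIAO would be the best check, but exceeds our allocation. I'll therefore run UHF-GIAO at the same geometry and basis, since it tends to err toward aromaticity in the acenes. The pair won't be strict bounds. I'll accept matching labels, and where modest values fall on opposite sides of zero, I'll report both and call the ring probably nonaromatic.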